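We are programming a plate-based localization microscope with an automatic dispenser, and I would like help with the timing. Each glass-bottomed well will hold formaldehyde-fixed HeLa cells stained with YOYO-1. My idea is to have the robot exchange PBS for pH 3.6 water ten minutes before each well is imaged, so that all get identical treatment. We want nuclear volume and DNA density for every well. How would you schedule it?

Drop the last-minute exchange. Those ten minutes are enough for fixed nuclei to lose some 40% of their volume, so identical timing would give you inflated densities throughout. A fall in pH spread over hours is much gentler on them.

Have the robot dispense just-mixed PBS with glucose oxidase (0.5 mg/ml), catalase (40 µg/ml) and glucose (10% w/v), then seal the wells. Don't leave a reservoir standing, as it turns acidic. Confirm in spare sealed wells that pH approaches 3.7, and schedule imaging three to five hours after sealing.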